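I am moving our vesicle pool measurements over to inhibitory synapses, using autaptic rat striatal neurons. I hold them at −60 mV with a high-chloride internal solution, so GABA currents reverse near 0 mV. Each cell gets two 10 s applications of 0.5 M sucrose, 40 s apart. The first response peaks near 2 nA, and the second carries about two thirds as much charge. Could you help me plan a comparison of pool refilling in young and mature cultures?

Some of that missing third may be lost at the electrode. Sucrose can roughly double access resistance by the second application, which cuts the driving force. At your amplitude, an extra 10 uncompensated megohms would take a quarter off the peak even after full refilling, though usually less off the charge. The doubling is not widely established, so find out what your cells do.

1. About 100 ms before each application, step 5 mV negative. Divide the step by the peak capacitive current to get access resistance.
2. Compensate where stable, fix exclusion limits beforehand, and report both resistances and their ratio for each age.
3. Multiply each response by its uncompensated resistance, R. If the product is appreciable against your 60 mV driving force, V, recalculate the trace as I/(1 − IR/V), using magnitudes. Then subtract the steady state and integrate, treating this as a sensitivity check.
4. Compare ages only after confirming similar resistance changes and response sizes.

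Call the outcome relative recovery at 40 s. A true refilled fraction would also require complete depletion, with no lingering desensitization or chloride shift.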